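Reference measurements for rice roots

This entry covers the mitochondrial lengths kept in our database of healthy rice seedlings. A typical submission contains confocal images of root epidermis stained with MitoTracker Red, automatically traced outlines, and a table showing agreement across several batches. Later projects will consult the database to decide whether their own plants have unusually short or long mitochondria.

1. Obtain the reference from unstained rice stably expressing a mitochondrial fluorescent protein. MitoTracker Red can exaggerate size and elongation in Arabidopsis, and matching batches cannot expose an error common to them all.

2. Confirm key values with a differently targeted reporter, because protein markers can also disturb shape.

3. Test the dye before admitting stained measurements, since the evidence is limited and does not establish what happens in rice. Divide reporter seedlings into stained and mock groups, matching solvent, incubation, rinses, mounting time, cell layer and light history.

4. Segment both groups identically in the reporter channel, so that only staining differs. Average the seedling medians within groups. Percentage bias is 100 × (stained / mock − 1). Resample seedlings for a confidence interval.

5. Accept staining only if that interval excludes differences that would change your conclusion. Otherwise, reduce dose and time and retest, because no safe dose is established.

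6. Flag dye-only entries as possible overestimates. They can reveal strong changes between identically stained groups, but cannot define normal length.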